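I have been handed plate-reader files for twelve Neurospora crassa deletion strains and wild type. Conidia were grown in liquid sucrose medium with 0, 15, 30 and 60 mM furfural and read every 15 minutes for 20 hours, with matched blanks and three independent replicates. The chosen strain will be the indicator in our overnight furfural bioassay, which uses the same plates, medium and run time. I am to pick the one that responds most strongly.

Can I choose from these files alone? Absorbance can mislead when the question extends to sustained hyphal growth. A deletion strain may spread poorly on furfural agar while matching wild type in a well, possibly because early readings mostly reflect germination and initial biomass. If I were cataloguing tolerance genes, I would want colony measurements before rejecting anything.

But this strain will spend its whole working life in a microplate, for 20 hours at a time. Early submerged growth is exactly the property I am selecting, and a weakness that appeared only on agar would do nothing for the bioassay. The files are enough.

I will subtract the blanks and starting absorbance, then calculate inhibition at each dose as 1 − treated/untreated endpoint absorbance. Lag delay gets its own column, as treated minus untreated time to detectable growth. The scatter among wild-type replicates will tell me which differences to believe. Then I will recommend the strain with the strongest reproducible dose response, provided it grows well enough without furfural to give a clear signal.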